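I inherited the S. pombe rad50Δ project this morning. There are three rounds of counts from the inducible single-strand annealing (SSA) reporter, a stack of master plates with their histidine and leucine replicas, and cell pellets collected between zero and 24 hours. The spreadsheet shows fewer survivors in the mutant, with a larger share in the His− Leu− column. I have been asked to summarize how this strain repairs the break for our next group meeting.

Most people would relabel that column "end joining" and draw a stacked bar chart. I am tempted, since poor resection makes the story plausible. But all I know is that these colonies did not grow, and that can happen with LEU2 correctly rebuilt. Three matching rounds could share the same mistake.

So my first job is picking 20 double negatives per strain off the masters for junction sequencing, plus parent and Leu+ controls. I will score restored LEU2 with the spacer gone as SSA, require a sequenced junction for end joining, and leave PCR failures open. There is too little precedent to guess the answer.

The SSA fraction of those picks, f, gets a binomial interval. My total becomes (His− Leu+ + f × His− Leu−) / all colonies, with uninduced background accounted for.

The pellets can tell me whether repair is slow. I will measure product by qPCR against each strain's 24-hour level, and check break-site loss against an uncut locus in case cutting itself lags. Survival, kinetics and junctions will each get their own panel.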